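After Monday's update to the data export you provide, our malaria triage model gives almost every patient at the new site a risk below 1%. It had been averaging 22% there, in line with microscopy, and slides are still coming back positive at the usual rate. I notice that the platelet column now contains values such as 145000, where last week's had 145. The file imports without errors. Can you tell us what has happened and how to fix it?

The export has almost certainly switched platelet units from 10^9/L to cells per microlitre, making the values 1,000 times larger. Low platelets are a strong predictor of malaria, so the model reads these apparently enormous counts as very low risk. The import succeeds because they are still valid numbers.

Please stop using the scores for triage until this is corrected, and test suspected cases by microscopy or rapid test. Have a clinician review everyone scored since Monday, recalling anyone whose testing or treatment was skipped or delayed because of a low score.

To fix it, divide the platelet values in the affected exports by 1,000 before scoring. Apply this by export version rather than by size of value, and check a few patients against the analyser reports. Then re-export a batch from last week and confirm that the corrected data reproduce the original scores. If they don't, compare the other columns, especially white cells and haemoglobin, for changes in units or order. Rescoring this week's patients should bring the average back to around 22%.

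We will confirm what changed on our side and agree any reversal with you first, so the correction isn't applied twice. It is also worth making the import reject files with an implausible median platelet count, and checking any other sites receiving this export.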